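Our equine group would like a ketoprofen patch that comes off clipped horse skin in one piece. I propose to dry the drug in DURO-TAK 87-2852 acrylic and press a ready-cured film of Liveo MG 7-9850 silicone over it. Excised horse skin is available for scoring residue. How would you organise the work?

Start by peeling trial strips off a glove, comparing your pressed film with silicone spread wet on the dried acrylic and cured there at 80 °C for 20 minutes. Make each at about 10 and 20 mg/cm².

With pirfenidone in these adhesives, pressed silicone gets left behind, whereas silicone cured in place above 10 mg/cm² holds. Ketoprofen could differ, but the same weakness would strand adhesive on your horses.

If pressed strips survive both glove and horse skin, keep your design. Otherwise, try the heavier wet coat, assay ketoprofen after heating, and proceed once it peels cleanly.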